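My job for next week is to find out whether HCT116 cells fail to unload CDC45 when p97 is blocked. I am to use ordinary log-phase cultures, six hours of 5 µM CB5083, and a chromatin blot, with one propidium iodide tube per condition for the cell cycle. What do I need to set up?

A rushed write-up would say "cycling unchanged" and blame unloading for everything. But this treatment badly delays S phase behind a normal profile, and stalled forks probably hold some of the CDC45.

So I need extra dishes labeled before dosing, with 10 µM EdU for 20 minutes, then washed into drug or vehicle. I'll harvest at zero, six and about eight hours. For undivided labeled cells, I'll compare gains in (mean DNA signal − G1 peak)/(G2 peak − G1 peak). I expect a large lag, and I'll measure it before I interpret the blot.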